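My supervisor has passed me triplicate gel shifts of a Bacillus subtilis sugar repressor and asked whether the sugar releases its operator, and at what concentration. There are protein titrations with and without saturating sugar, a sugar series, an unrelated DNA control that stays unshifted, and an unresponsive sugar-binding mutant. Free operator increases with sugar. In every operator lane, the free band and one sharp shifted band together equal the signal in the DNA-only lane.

These patterns arise because DNA carrying protein travels more slowly than bare DNA, so a sugar that loosens binding moves signal from the upper band to the lower one. Free DNA can also increase when a ligand prevents protein and DNA from precipitating, and a binding mutant would be unresponsive in both cases. That second route needs a pool of probe stuck in wells, smeared or missing before ligand is added.

Here the two bands add up to the DNA-only signal throughout. There is no such pool, and every gain in free operator is a loss of soluble complex. The unshifted control DNA also shows that binding is specific. I can use free probe in the ordinary way.

1. I'll subtract background and divide each free band by the DNA-only signal to obtain F. The bound fraction is 1 − F.

2. For each protein titration, I'll fit bound fraction = P/(Kd + P), where P is the repressor concentration. This assumes the probe is well below Kd. Otherwise I'll use the quadratic binding equation to allow for depletion. I'll check the residuals to see whether a single-site model is adequate.

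3. I'll divide Kd with sugar by Kd without it for each replicate, then report the ratio with its uncertainty. If binding with sugar is too weak to fit, I'll give a lower bound.

4. I'll plot bound fraction against sugar concentration and fit the midpoint of the decline. That gives the concentration for half-maximal release at these protein and probe concentrations, which need not equal the sugar's own dissociation constant.

5. I'll plot the mutant alongside to show that the response depends on sugar binding.

If the Kd increase clearly exceeds replicate variation, I'll report that the sugar weakens operator binding in vitro. The gels in hand are enough for this job.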